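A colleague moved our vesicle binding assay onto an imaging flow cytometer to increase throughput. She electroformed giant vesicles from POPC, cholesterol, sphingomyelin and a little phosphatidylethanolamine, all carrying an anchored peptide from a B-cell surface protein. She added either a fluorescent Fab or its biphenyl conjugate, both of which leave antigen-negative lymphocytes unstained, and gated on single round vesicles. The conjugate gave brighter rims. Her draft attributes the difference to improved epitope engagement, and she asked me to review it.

The gating is sensible, but the conclusion needs another experiment. Whatever instrument reads them, uncoated vesicles can collect an aromatic conjugate through their lipids alone. Cholesterol and phosphatidylethanolamine both promote this. The unstained lymphocytes do not exclude it, since their carbohydrate layer probably provides protection that these vesicles lack.

She should first make the same mixture without peptide, incorporating DSPE-PEG2000 at several levels from 0 to 5 mol% to imitate that layer. After incubating with each protein at the assay concentration, she should calculate rim intensity over background for at least 20 well-focused vesicles per sample. The right formulation has just enough PEG to make the conjugate as dim as the parent Fab. About 3 mol% is a reasonable expectation, although support is limited to one Fab and her mixture needs its own check.

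She can then rerun both proteins on coated vesicles with the epitope, with an alanine-substituted nonbinding version, and without peptide. If the conjugate remains brighter only when the intact epitope is present, her interpretation is supported.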